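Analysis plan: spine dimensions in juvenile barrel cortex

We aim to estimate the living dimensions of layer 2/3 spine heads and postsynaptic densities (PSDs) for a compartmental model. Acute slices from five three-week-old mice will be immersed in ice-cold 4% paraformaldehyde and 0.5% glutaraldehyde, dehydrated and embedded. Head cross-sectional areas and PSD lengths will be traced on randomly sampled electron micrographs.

Heads and PSDs will be calibrated independently, because this preparation can shrink heads without altering PSDs. Raw values would then understate heads, whereas uniform scaling would exaggerate synapses. Our initial multipliers will be 1.22 for head diameter, 1.81 for head volume and 1 for PSDs.

Since published evidence is inconsistent, we will verify these against high-pressure-frozen tissue from each mouse. The head-area multiplier k that minimizes χ² between the fixed and frozen distributions will give final factors of √k for diameter and (√k)³ for volume. PSD lengths will receive their own comparison.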